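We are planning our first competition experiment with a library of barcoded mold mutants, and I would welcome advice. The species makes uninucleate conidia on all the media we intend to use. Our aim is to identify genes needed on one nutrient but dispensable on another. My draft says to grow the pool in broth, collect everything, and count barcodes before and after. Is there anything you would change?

Switch to agar and collect only the next generation of conidia. Broth-grown mycelium can leave replicate fitness scores almost unrelated, correlating around 0.1, whereas plate-grown spores can give around 0.6.

Reserve some inoculum, spread replicate test and matched control plates, and mix each replicate's mature spores before extracting DNA. Score genes by their mean barcode log2 change in relative abundance. Accept only those depleted against both inoculum and control, which screens out generally poor sporulators. This advice has not been widely tested, so check replicate correlations at small scale first.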